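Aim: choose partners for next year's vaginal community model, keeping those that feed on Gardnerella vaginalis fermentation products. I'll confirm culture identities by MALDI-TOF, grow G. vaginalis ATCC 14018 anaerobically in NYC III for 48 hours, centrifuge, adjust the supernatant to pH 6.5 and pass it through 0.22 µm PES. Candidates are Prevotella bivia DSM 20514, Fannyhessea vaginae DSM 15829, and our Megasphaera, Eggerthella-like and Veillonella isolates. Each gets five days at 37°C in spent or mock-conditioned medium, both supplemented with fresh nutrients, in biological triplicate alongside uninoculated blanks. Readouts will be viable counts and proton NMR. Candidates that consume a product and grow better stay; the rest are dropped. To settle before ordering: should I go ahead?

Since a negative result removes a candidate for good, I want to know whether a real cross-feeder could fail this screen. Acid inhibition and nutrient exhaustion are largely handled by pH adjustment and supplementation. Filtration removes the producer, and uninoculated blanks reveal evaporation or spontaneous changes. Threonine can overlap lactate's methyl signal in proton NMR, but other resonances distinguish them, so that does not require a redesign.

NMR can only show consumption of something the donor supplied, however. Gardnerella is metabolically diverse. I expect acetate and some lactate, but products of mixed-acid fermentation, such as formate and ethanol, may vary substantially between strains. I cannot assume that ATCC 14018 in NYC III supplies the full range. A formate user offered no formate would look exactly like an organism unable to cross-feed, in every replicate. That is acceptable for a model restricted to this strain and medium, but weak grounds for rejecting a partner of the species.

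Viable counts have a separate blind spot, because they measure survivors on the day of plating. Veillonella could use the available lactate within roughly a day or two, then decline. By day five, its count might equal or fall below that of a slower mock culture. NMR would show consumption, yet the requirement for better growth would still discard it. Five days may suit the slower isolates, so simply shortening the incubation would trade one bias for another.

I would go ahead with two changes. First, profile supernatants from a few additional G. vaginalis strains by NMR, and include any with a different product range before dropping candidates. Second, take counts at inoculation, around twelve hours and then daily, judging benefit from growth rate or peak count. I am fairly confident that the current design risks false exclusions, though unsure which candidates would be lost.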